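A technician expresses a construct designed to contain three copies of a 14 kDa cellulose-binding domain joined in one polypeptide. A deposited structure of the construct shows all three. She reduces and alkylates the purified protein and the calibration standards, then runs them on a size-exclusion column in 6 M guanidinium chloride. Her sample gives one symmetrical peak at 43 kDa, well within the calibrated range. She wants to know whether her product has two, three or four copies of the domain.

**1. When can dividing a column mass by a unit mass give a convincing but wrong integer?**

This happens with folded assemblies. Their elution depends on shape, they may dissociate as the column dilutes them, and a strain-specific cysteine can change how they associate. Even agreement with a crystal structure then calls for sequence and redox checks, followed by shape-independent masses at several concentrations.

**2. Do those causes operate in this run?**

They do not. The sample and standards are reduced, alkylated and run in 6 M guanidinium chloride, so they travel as separate, unfolded chains. No disulfides or subunit contacts remain, and all have similar coil shapes. Elution therefore follows chain length, which is what she is asking about.

**3. What should she conclude?**

She should use the calibration as usual: 43/14 is about 3.1, giving three copies. Two or four would weigh 28 or 56 kDa, well outside the ordinary error of this measurement. She can record a three-domain chain without a concentration series or any native mass measurement.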